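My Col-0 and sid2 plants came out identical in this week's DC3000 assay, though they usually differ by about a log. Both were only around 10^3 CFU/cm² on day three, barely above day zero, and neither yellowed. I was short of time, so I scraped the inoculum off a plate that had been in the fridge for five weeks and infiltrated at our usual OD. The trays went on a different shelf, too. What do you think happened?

The old inoculum is much the likeliest cause. Cells from a plate refrigerated for five weeks are largely dead or in poor condition, and they still contribute to the OD, so you probably delivered a weak dose that was slow to establish. With almost no growth even in sid2, the infection failed, and this run says nothing about the genotypes.

Restreak from the -80°C stock onto King's B with rifampicin and grow for two days at 28°C. Use a fresh overnight plate or liquid culture from that, wash in 10 mM MgCl2, and infiltrate within an hour or so. Plate dilutions of the inoculum too: OD600 0.0002 should give roughly 10^5 CFU/mL.

The shelf is the second suspect, because healthy DC3000 should multiply well even from a low dose. Dry air or a strong draft can hold it back considerably. Go back to the usual shelf, water beforehand, and cover the trays with a dome once the leaves have dried. A logger will show whether the new spot differs in humidity or strays from about 22°C. Less likely, the old plate held a contaminant or the wrong strain, such as a hrcC mutant, which would give just this flat result. Returning to the frozen stock fixes that as well.

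For a quick clue, compare this week's day zero counts with earlier runs. If they were well down, poor viability is the explanation to favor. If they were normal, the cells were alive, which points toward the shelf or a strain that wasn't virulent. To settle it, put a few extra sid2 plants on the new shelf next time, using the same fresh inoculum. If growth fails on both shelves, check your buffer and try another frozen stock.

For busy weeks, streak a plate from the freezer on a fixed day, so you always have one less than a week old.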